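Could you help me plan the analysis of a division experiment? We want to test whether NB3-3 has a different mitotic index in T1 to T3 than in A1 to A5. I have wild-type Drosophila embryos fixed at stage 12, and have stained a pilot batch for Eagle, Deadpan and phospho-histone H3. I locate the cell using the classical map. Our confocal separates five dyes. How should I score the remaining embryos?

Add Msh and Engrailed before you stain any more, because the map will lead you to the wrong thoracic cell. It lists four Eagle-positive cells, NB2-4, NB3-3, NB6-4 and NB7-3, but the stage 12 thorax has five. The additional one, provisionally NB3-4, occupies row three, column three, with NB3-3 just lateral to it. You would be comparing the divisions of thoracic NB3-4 with those of abdominal NB3-3.

1. Stain for Eagle, Msh, Engrailed, Deadpan and phospho-histone H3. If you lose a channel, keep Msh.
2. Select stage 12 embryos in which delamination is complete. Older ones confuse the count, because thoracic NB6-4 and NB7-3 die around stages 13 to 15.
3. Hide the mitotic channel and mark the Eagle-positive neuroblasts, using Deadpan to distinguish them from progeny.
4. Put aside the posterior, Engrailed-positive NB7-3 and NB6-4, which is a glioblast in the abdomen. Three cells should remain in a thoracic hemisegment and two in an abdominal one.
5. Label the Msh-negative cell NB3-3. Confirm this with Ems antibody in a parallel batch.
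6. Account for the Msh-positive cells. NB2-4 is anterolateral to NB3-3, while NB3-4, which also expresses Eyeless, is immediately medial. If the thoracic total is only four, search for a faint or merged cell.
7. Check the same embryo's abdomen, where no neuroblast medial to NB3-3 should carry both Eagle and Msh.
8. Reveal the mitotic channel. For each region, divide the number of mitotic NB3-3 cells by the number scored, and compare regions with the counts grouped by embryo.

The evidence for NB3-4 is limited, and it is not known how reliably all five cells can be seen, so estimate that from your first hand-scored embryos. Save the markers with every name, since other maps use “NB3-4” differently.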